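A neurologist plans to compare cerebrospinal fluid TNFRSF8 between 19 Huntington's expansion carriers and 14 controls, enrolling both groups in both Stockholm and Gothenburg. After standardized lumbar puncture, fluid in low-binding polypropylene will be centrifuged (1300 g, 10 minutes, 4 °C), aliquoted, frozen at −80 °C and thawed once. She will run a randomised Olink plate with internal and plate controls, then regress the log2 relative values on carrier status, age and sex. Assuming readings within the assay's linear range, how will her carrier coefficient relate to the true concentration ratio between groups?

Olink reports a relative signal on a log2 scale. Within the linear range, that value is approximately log2 concentration plus an assay-specific constant, and the constant cancels when the same protein is compared between groups on one plate.

One possible distortion is a response that is not quite proportional to concentration. Background compresses differences near the detection limit, and saturation does so at the top, but the stated range excludes both extremes. A modest residual departure would matter little: with an illustrative log-log slope of 0.9, a true ratio of 1.50 would read as 1.44.

Collection site could also contribute, because it is absent from the model. Bias would require both a site effect and unequal carrier proportions between cities. Even a 0.2 log2 site offset, combined with a 30 percentage point difference in where the groups were recruited, would shift the estimate by only about 0.06 log2, or 4%. Enrolling both groups in both cities with identical handling makes a large effect unlikely, and adding a site term would check it.

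The carrier coefficient, β, should therefore approximate the log2 of the true carrier-to-control concentration ratio, adjusted for age and sex. Raising 2 to the power β gives the estimated ratio of geometric means, so a coefficient of 1 indicates about double and −0.5 about 0.71 times the control level. The confidence limits convert in the same way, and no absolute calibration is needed for this approximate fold change.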